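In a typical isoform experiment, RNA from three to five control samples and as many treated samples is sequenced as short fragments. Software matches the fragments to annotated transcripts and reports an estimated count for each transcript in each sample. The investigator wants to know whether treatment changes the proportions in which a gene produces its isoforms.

Reads fitting several isoforms are allocated uncertainly, inflating counting variance by a factor s, estimable from bootstrap or Gibbs resamples. With mean μ and biological dispersion φ, Var(y) ≈ sμ + φμ². Setting z = y/s and m = μ/s gives Var(z) ≈ m + φm², the negative binomial form.

Supply z to edgeR, limma or DEXSeq. Division barely helps DRIMSeq and worsens satuRn's rankings, so satuRn needs y. At this replication satuRn detects little; edgeR's rewritten diffSplice on z finds far more while controlling false discoveries. Reports differ between labs, so confirm that ambiguous transcripts rejoin the dispersion trend after division.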